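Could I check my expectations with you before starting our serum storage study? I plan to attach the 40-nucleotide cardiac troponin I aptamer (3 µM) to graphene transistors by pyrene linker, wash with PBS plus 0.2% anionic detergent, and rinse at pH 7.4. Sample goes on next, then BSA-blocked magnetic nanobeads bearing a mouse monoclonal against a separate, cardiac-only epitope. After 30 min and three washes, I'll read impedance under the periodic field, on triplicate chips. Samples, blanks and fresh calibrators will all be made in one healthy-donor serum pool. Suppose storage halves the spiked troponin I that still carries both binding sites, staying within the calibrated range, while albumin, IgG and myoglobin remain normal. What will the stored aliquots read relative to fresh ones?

I start with what a sandwich calibration relies on. It is built with fresh, intact troponin, and assumes that the unknown sits in a similar matrix and can bridge the same two binders. Your single serum pool matches the matrix, including its salt and any anti-mouse antibodies. The stored material differs mainly in that half its troponin can no longer connect aptamer to bead.

Could something else in serum supply the missing signal? Albumin, IgG or myoglobin might adsorb to graphene and shift its baseline, but the periodic response needs magnetic beads that stay attached through three washes. An impostor would have to stick to the chip and also hold a blocked bead carrying a cardiac-specific antibody. Any small background of that kind should also appear in the blanks and calibrators. To hide the loss, it would have to grow during storage by an amount comparable to half the spike's signal. With those proteins unchanged and other cardiac markers scarce in healthy serum, I find that unlikely.

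I also wonder about fragments, which the fresh calibrators largely lack. A piece retaining only one site cannot form a sandwich, but it could occupy an aptamer or antibody and push the reading below half. That would require fragments to take up a substantial share of the available sites. Cleavage creates no extra copies of either epitope, though, and a spike within the working range should leave spare binding capacity, so I expect little competition.

I therefore expect the stored aliquots to read about half the troponin I concentration of the fresh ones, after accounting for the pool blank and interpolating on the fresh calibration curve. The raw impedance response need not halve, because the curve may be nonlinear. The result measures troponin that still carries both sites, which is the loss you want to follow.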